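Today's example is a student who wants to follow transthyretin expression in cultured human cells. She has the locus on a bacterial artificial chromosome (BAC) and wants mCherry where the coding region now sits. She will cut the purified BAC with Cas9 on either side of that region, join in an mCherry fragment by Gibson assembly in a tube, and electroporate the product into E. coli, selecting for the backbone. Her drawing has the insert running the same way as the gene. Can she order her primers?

Yes, she should order them as drawn, with mCherry reading in the gene's direction. Some of you will hesitate on hearing transthyretin, so let us recall when the trouble arises. In two-step replacement, bacteria must first propagate a BAC containing a temporary rpsL-kanamycin cassette. That intermediate's stability can depend on which way the cassette faces, despite its having its own promoter. At this locus you would reverse the cassette, and at an untested one you would try both directions.

Now look at her route. She joins the reporter directly to the cut BAC in a tube. There is no temporary cassette, and so there is no cassette-bearing intermediate to keep alive. Her only insert relies on the transthyretin promoter, and turning it around would defeat the purpose of the construct.

She therefore carries on in the ordinary way. She designs overlaps matching the cut ends, assembles, transforms and screens both junctions by PCR. She then confirms the BAC's integrity with a digest and sequences mCherry and its boundaries.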